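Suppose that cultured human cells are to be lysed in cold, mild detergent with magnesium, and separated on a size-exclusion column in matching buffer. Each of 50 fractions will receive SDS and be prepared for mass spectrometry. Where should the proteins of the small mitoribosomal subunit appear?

The prediction requires a noncovalent assembly to survive processing, and forceful processing can make partners look unattached. A complex treated with the crosslinker DSSO, for instance, can split during electrophoresis although whole in solution. This subunit has a comparable weakness. Extracted in SDS, it elutes as monomers even after 6% formaldehyde for 30 minutes, probably because fixation sufficient for the cytosol leaves this matrix complex poorly linked.

That loss requires a denaturant before the separation. Here SDS arrives after the fractions are collected, when it cannot alter elution, and these proteins are known to co-elute natively. Predict from assembled size as usual, run the column as planned, and look for a shared early peak in the megadalton range.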